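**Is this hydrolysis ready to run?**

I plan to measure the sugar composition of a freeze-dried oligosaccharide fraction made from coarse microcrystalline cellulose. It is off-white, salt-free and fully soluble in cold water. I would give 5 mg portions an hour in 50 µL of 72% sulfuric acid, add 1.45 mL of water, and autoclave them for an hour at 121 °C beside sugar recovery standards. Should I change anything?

**Best answer**

Most people would worry about destroying sugars in the autoclave, but your recovery standards correct for that.

What caught my eye was a short treatment of something derived from coarse particles. Compact solids can shield their contents from a measurement. Briefly ground kidney stones, for instance, can give falsely negative cultures, probably because microbes stay inside the fragments. Some agglomerated celluloses likewise give too little glucose after an hour, probably because acid penetrates slowly, and do better when milled and swollen for four hours.

However, that requires a solid that persists during treatment. Your fraction dissolves completely in water, so the parent powder's packing is gone and every chain will meet the acid. Keep the one-hour step, dilute and autoclave as planned, and express the corrected sugars against dry mass.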